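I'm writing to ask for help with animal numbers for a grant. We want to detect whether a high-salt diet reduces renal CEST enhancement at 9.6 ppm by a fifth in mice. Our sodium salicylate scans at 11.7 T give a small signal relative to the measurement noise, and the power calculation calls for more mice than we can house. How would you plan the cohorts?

Salicylate contrast depends on how much reaches the kidney, and injecting salicylate itself need not deliver the most. Aspirin DL-lysine, although silent until esterases rapidly cleave it, can roughly treble the enhancement. Before fixing cohort sizes, pilot both compounds intravenously (100 µL, freshly made at 300 mM), checking tolerability and comparing baseline-subtracted peaks at 30–40 minutes. Include both diets, because the gain is tentative even in healthy kidneys. Then recalculate power from the better agent's mean and variance. If measurement noise dominates, you may need far fewer mice.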